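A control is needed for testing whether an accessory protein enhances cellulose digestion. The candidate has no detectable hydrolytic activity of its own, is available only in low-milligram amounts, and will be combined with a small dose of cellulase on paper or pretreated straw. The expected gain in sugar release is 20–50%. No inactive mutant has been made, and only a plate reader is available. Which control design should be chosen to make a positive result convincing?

Compare cellulase plus candidate with cellulase plus an equal mass of BSA, then repeat both in a background of excess BSA. The amount needed depends on the enzyme and solids loading, and 1 mg/ml may leave sites unblocked, so first titrate from there to 30 mg/ml or more with cellulase alone and work on the plateau. A gain that survives is hard to explain by surface blocking, the main false positive, especially on straw.

- Include cellulase alone, candidate alone and substrate alone, all with matched storage buffer and BSA background.
- Use four or more replicates on three days, two or three candidate doses, and conversion below about 10%. At 5 to 20 µg per 200 µl reaction, a milligram goes far.
- Read glucose with glucose oxidase/peroxidase after adding excess β-glucosidase, since protein interferes with BCA.

Heat-denatured candidate is useful supporting evidence, but it can aggregate or refold. If spare material allows, add a mock purification from the empty host to exclude contaminating enzymes.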